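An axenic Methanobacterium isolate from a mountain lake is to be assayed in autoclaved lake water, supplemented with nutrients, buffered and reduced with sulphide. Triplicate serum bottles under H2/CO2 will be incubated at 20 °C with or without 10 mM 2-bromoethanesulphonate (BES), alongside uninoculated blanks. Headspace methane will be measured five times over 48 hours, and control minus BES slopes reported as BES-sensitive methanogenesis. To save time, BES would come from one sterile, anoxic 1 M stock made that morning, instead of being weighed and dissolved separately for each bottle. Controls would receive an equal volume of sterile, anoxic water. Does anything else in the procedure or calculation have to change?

From the moment it dissolves that morning, BES has only a few hours to wait in a sealed, anoxic vessel. The usual sodium salt is soluble enough for a 1 M stock and is stable in water over that interval. Reaching 10 mM takes an addition of about one part in a hundred. The concentrated plume disperses on mixing, and any cell briefly caught in it is in a bottle meant to be inhibited anyway.

A cell in a control bottle receives the same puncture and the same volume of liquid. Dilution of nutrients and loss of headspace are therefore small and matched. Both additions are sterile and anoxic, and any trace of oxygen from the syringe meets the same reduced medium. The treated cell sees about 10 mM extra sodium, just as it would with individually weighed powder. Sharing a stock means sharing any weighing error, but a few percent matters little at this dose, and the bottles remain separate incubations.

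Over the next 48 hours, BES enters the cells and inhibits the final enzyme of methane formation. Methane carried over with the inoculum mainly raises the starting value in both treatments, and sampling removes gas on the same schedule from each. Should inhibition be delayed or incomplete, the five readings will show it, and the difference in slopes is still correctly described as BES-sensitive. With an axenic isolate in autoclaved water, there are no other organisms to degrade the inhibitor or consume methane, while the blanks cover background release.

Nothing else in the procedure or calculation has to change, so go ahead with the single stock.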